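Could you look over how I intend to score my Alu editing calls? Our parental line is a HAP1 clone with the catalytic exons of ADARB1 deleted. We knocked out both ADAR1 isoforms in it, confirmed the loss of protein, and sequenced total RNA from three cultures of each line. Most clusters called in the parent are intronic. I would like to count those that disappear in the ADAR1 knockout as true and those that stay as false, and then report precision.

Your plan is sound. An ADAR1 knockout misleads when the cells still have active ADAR2, which can keep a large share of intronic Alu editing going. ADARB1 encodes ADAR2, however, and your parent lacks its catalytic exons. Your knockout therefore has neither active enzyme and is a proper negative control.

Call clusters in the pooled parental samples, merging same-type mismatch regions within 100 nucleotides and requiring five sites. Recount each region in both lines as E = G/(A+G), leaving out regions with poor coverage. Score a cluster as true if 1 − E(knockout)/E(parent) reaches 0.85, and as false if it barely changes. Report precision as true/(true + false), with the number of intermediate cases beside it. Persistent clusters most likely reflect genomic variants or misalignment.

Reports differ on how much editing outlasts ADAR1 loss in various cells, so do the routine background check on your existing reads. Call clusters directly in the knockout and confirm that A-to-G and T-to-C are about as rare as C-to-T and G-to-A. You need no additional cell line.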